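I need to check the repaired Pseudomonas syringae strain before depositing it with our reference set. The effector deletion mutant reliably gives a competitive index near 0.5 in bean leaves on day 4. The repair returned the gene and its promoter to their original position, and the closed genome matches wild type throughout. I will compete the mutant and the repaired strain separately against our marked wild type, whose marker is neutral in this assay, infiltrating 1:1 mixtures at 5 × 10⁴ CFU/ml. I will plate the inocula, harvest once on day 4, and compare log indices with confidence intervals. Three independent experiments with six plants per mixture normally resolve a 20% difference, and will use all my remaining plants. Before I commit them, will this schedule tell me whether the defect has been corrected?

The distinction I need is between an index near 0.5 and one near 1, a gap of about 0.30 on a log10 scale. My usual design resolves a 20% difference, roughly 0.08 to 0.10 on that scale, so the defect is about three times what I can detect. Running the mutant alongside will also show whether these particular plants reveal the defect at all.

Could the wild type supply the missing effector function and make a failed repair look healthy? That can happen when bacteria are crowded enough to share host cells. At 5 × 10⁴ CFU/ml, however, something like ten microliters entering a square centimeter of leaf delivers only 500 bacteria among vastly more plant cells, so the colonies will mostly start apart. Any rescue strong enough to mislead me would also lift the mutant's index, and I would see it.

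The marker is neutral in this assay, and plating the inocula corrects for mixtures that miss 1:1. The gene is back at its own locus under its own promoter, so there is no plasmid to lose and no extra dosage to distort growth. With a closed genome matching wild type, a secondary mutation is also very unlikely. A single harvest will not describe the growth curves, but day 4 is when the defect reliably appears. Spreading my remaining plants over more days would weaken the comparison that answers my question.

I expect the repaired strain to come out near 1, and I am fairly sure the result will be clear. I will call the defect corrected if the mutant stays near 0.5 and the repaired strain is clearly above it, with an interval close around 1. That will not exclude a deficit of a few percent, and an unexpectedly wide interval would be inconclusive, but the assay's usual precision is enough for this deposit. I will commit the plants to the schedule as it stands.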